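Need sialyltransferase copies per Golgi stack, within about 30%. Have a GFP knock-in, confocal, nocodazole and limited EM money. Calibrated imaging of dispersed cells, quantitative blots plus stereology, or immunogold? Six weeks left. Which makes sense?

Go with calibrated imaging of nocodazole-dispersed cells. It uses what you have, measures one or two stacks at a time and can plausibly reach 30% in six weeks. Blots plus stereology compound several errors and consume EM time, while immunogold has a labelling efficiency that is hard to establish.

Spend the first week confirming that the fusion is intact and Golgi-localized, and finding out whether every allele is tagged. If not, correct using the tagged to untagged ratio on a sialyltransferase blot. Get your standard now, ideally one with the same GFP variant, such as Nup96-GFP cells with 32 copies per nuclear pore or GFP nanocages of known subunit number. Purified GFP of known concentration also works if you measure the confocal detection volume.

Treat with 33 μM nocodazole for three to four hours, after 30 minutes on ice if dispersal is poor. Image native GFP with a high-NA objective, taking z-steps of about 0.2 μm and using identical settings for cells and standard. Check detector linearity and bleaching. If you fix, treat the standard identically and include a GM130 stain to identify stacks. Sum each spot's signal in 3D, subtract local background and divide by the signal per GFP. Aim for a few hundred stacks from 15 to 20 cells in each of three preparations.

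Watch for unresolved pairs, which appear as oblong spots or a second peak at twice the intensity. Stacks can stay paired after nocodazole, and if half your spots are pairs, the mean is 50% too high, beyond your tolerance. Pairing may not occur in every cell type, so measure your own fraction. Divide each spot's deconvolved length in an independent Golgi marker by the single-stack length (start with 0.6 μm), round to get its stack count (minimum one), then divide total copies by total stacks.

Also allow for nonfluorescent GFP, often around 20 to 30%, although this largely cancels with a cellular standard carrying the same variant. Report the result as copies per mini-stack, since nocodazole can shift some enzyme into the ER.

Use weeks two to four for imaging and week five for a quantitative blot against purified GFP. Copies per cell, multiplied by the Golgi fraction and divided by stacks per cell (counting pairs as two), gives you an independent check on the calibration and a fallback if the spots are too dim. Save the EM money for measuring single-stack length and checking whether the long spots are pairs.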